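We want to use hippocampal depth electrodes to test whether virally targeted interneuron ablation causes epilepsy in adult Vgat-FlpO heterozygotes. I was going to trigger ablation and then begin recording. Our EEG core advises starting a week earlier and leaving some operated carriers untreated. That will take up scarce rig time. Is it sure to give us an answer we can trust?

Yes, it will expose seizures occurring at your electrodes before ablation, and it will show how operated carriers fare without the lesion. Otherwise you could attribute to interneuron loss an epilepsy the mice already had. In an affected colony, approximately half of carriers seize following virus injection and implantation alone.

That figure comes from cortical electrodes in adults of one C57BL/6N colony, so measure your own with the depth electrodes. The advice has not been tried against competing designs, and seven uneventful days cannot certify a mouse that seizes rarely. This is why you need the untreated carriers even if the baselines look clean.

Make those controls littermates, with the same virus and implants. Wait two weeks after surgery, record everyone continuously with video for a week, and carry on through treatment plus four weeks. Examine the weeks individually to distinguish a passing surge from a lasting disorder.

Book the extra time. With wholly quiet baselines and enduring seizures confined to ablated mice, conclude that ablation caused epilepsy. With baseline seizures, compare each group's change and limit any claim to exacerbation.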